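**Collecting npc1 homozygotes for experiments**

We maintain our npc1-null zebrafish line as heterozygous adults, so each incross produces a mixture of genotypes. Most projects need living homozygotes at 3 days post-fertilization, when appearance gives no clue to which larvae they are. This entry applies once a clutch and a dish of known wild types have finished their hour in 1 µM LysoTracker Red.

1. Rinse both dishes three times to remove free dye. Do not choose yet, because all genotypes start out similarly bright.
2. **Wait two hours with the larvae in dye-free egg water**, covered from light at 28.5°C. Mutants keep their signal while siblings lose theirs, and rinsing alone cannot produce this difference.
3. Verify that the wild types are dim, since this shows that enough time has passed. Otherwise, refresh the water and extend the wait.
4. Save larvae whose olfactory placodes, ahead of the eyes, still glow strongly, because lasting fluorescence marks the homozygotes.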